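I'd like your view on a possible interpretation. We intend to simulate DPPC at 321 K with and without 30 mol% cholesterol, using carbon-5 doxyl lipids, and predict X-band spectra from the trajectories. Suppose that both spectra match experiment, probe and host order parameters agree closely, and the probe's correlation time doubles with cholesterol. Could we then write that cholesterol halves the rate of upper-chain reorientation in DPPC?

Your checks would validate something adjacent to your claim. Reproducing a sensor's signal supports your account of the sensor. Showing that it spans the same angles as its neighbours still leaves open how long each takes to do so.

The spectra would vouch for the doxyl group, and the order parameters for its angular range. Neither would time the unlabelled chain, so your sentence could greatly overstate cholesterol's effect. In simulated fluid DPPC, the upper chain can gain a great deal of order with almost no change in effective correlation time, alongside just such a doubling for the probe. Hydrogen bonding by cholesterol near the label might contribute, but unlabelled lipids form those bonds too, and the cause is unproven. Evidence from other labs is mixed, so find out what your system does.

For now, you could write that the probe slows and, if your order parameters rise, that both species become more ordered. To go further, compute the P2 autocorrelation of the host axis normal to both C–H bonds at sn-2 carbon 5. Fit order and time separately at each composition, with a plateau and two exponentials. Avoid deriving the time from a cone with fixed diffusion, which builds in a speed-up. Report the host's time ratio beside the probe's, and validate host timing against separate data, such as NMR relaxation.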